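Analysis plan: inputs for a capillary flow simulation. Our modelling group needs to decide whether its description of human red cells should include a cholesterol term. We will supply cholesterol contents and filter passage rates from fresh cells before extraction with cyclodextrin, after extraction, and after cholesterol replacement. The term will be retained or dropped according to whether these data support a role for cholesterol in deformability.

The decision depends on how recovery is defined. Replacement can normalize total cholesterol yet leave cholesterol-enriched rim domains absent and passage poor, so a failed reversal cannot justify dropping the term.

We will measure content and filterability in untreated, depleted and repleted aliquots, plus a cyclodextrin–cholesterol control with unchanged content. Poor control filtration will trigger a review of reagents and handling. Otherwise, if both measures return to untreated levels, we will recommend retaining the term. If content alone returns, we will report cholesterol's role as unresolved and request simulations with and without it.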